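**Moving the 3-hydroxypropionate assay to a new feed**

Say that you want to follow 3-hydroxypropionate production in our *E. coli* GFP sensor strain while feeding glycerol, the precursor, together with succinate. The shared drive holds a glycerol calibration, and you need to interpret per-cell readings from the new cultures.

1. Pick a glycerol dose that spares growth and doesn't saturate the sensor, so that changes remain visible.
2. Replicate four cultures: no supplement, glycerol, succinate, and both. Co-substrates can shift sensor responses in ways that separate controls miss.
3. Compute (both − succinate)/(glycerol − no supplement) from their fluorescence, to isolate any interaction.
4. Retain the stored calibration at these doses if succinate alone gives background and the ratio matches 1 within scatter. If not, try recalibrating with succinate first.
5. Since brightness needn't track yield, confirm promising feeds by HPLC.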